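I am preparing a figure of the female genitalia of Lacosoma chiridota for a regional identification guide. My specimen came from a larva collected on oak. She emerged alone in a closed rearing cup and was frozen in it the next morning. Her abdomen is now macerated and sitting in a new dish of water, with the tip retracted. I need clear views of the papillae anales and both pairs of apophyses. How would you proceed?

Clean, extend and photograph her in the ordinary order.

That order can lose evidence when a mimallonid female may have mated. Pouches beside her papillae anales can then contain loose setae, apparently left by the male, and extension can dislodge most of them. Such a specimen deserves photographs beforehand and vials for the contents. Yours emerged alone and stayed in her closed cup until frozen, so she cannot have received any setae from a male.

Brush away the scales and rinse out the remaining digested tissue. While the cuticle is soft, stroke the terminal segments rearward under the microscope until the papillae and apophyses are clearly displayed. Take care around the apophyses posteriores, since any attached membranous sacs are part of her anatomy. Stain lightly, then take submerged dorsal and ventral focus stacks with a scale bar. Store the preparation in glycerol, labeled to match the adult.

Mention in the caption that she was reared and unmated, and describe any pouches from the shape of their walls.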